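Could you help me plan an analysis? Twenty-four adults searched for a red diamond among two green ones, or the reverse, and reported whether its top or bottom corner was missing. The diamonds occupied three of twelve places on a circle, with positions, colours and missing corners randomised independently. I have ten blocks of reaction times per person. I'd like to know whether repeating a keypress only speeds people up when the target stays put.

Build the analysis around several preceding trials. The last keypress may help only at the same place, while earlier ones help at other places too. Even a tightly estimated zero from consecutive trials would therefore leave your question open.

Start with the unfiltered logs. For each lag k from 1 to 8, code R_k as +0.5 for the same response and −0.5 for the other. Code target colour as C_k in the same way. Let P_k indicate whether the present target's place was then occupied by the target, occupied by a distractor or empty, and let d_k be the separation between the two targets. Apply exclusions afterwards.

Fit one mixed regression of reaction time containing R_k, P_k, R_k × P_k and C_k at every lag, letting effects differ between people. Graph the switch-minus-repeat benefit across lags, with a curve and confidence band for each position category.

Now comes the test that matters most. Choose an older window beforehand, say lags 2–6, and the smallest benefit you would care about. Estimate the different-position benefit at lag one and averaged over that window, and test the contrast. Strict specificity requires both intervals to fall below your threshold.

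Then swap the response terms for H = Σ R_k × λ^(k−1) × g(d_k), with memory retention λ between zero and one. Fit complete transfer (g = 1), strict specificity (g = 1 at d = 0, otherwise 0) and graded transfer (g = exp(−d/σ)). Obtain each person's λ and σ by maximum likelihood and compare AIC. Omitting the graded version would force partial transfer into one extreme.

Finish by scoring held-out blocks, where you might lose about half the log-likelihood advantage over a model without history. Draw the predicted lag curves over the observed ones too, since the best model can mistime transfer.

Delayed transfer is not firmly established and its mechanism is unknown, so rely on your own estimate of its size.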